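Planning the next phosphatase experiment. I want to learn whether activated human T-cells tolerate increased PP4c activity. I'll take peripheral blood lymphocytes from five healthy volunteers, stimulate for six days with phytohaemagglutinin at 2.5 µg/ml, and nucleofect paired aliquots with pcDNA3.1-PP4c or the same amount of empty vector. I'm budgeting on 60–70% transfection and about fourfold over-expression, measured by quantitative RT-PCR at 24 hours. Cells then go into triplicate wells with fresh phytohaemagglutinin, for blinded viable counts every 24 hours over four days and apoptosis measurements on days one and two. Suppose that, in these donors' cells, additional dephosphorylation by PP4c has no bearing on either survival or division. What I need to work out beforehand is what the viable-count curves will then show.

The count begins with lymphoblasts that are split within each donor, so both arms share the same starting state. Nucleofection then kills some cells and stalls others, through both the pulse and the introduced DNA. The PP4c insert adds roughly 1 kb to a 5.4 kb vector, so equal masses deliver about 15% fewer copies of a slightly larger plasmid. With comparably clean preparations, that should make little difference to survival.

The surviving cells turn plasmid into RNA and protein, which empty-vector cells are largely spared. Could that cost viability without any dephosphorylation? A fourfold average rise with 65% transfection means roughly five- to sixfold more transcript in transfected cells, and probably no greater rise in protein. PP4c is a minor cellular protein, so the excess should be well below 1% of total synthesis, too little to slow growth visibly. Surplus subunit could also occupy binding partners shared with related phosphatases. However, unpartnered catalytic subunits tend to be degraded, and producing a 20% deficit overall would require losing about 30% of the transfected cells. That is possible, but unlikely at this modest, transient dose.

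In the wells, plasmid is diluted by division, while fresh phytohaemagglutinin drives some blasts to divide and others into activation-induced death. Dead cells fragment and leave the count, and agglutinated cells can be missed unless the clumps are dispersed. These losses affect the height and shape of the curves, but apply to both arms alike.

The PP4c and empty-vector curves should therefore essentially overlap within each donor. Both will probably show an early dip or lag, followed by whatever growth the restimulated blasts can sustain, with similar and possibly substantial apoptosis on days one and two. Donors may differ considerably, but there should be no consistent paired gap. If one appeared, a catalytically inactive PP4c would be the appropriate follow-up.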